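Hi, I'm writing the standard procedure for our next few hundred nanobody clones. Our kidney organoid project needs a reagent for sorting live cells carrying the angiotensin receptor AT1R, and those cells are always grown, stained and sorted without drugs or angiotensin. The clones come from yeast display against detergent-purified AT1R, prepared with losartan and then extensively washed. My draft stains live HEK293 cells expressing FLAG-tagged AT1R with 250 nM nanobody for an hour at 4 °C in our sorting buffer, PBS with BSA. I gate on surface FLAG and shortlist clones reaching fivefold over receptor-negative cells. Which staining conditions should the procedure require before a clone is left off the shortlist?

Losartan is the ingredient whose influence could outlast its job. Extensive washing doesn't guarantee that it left the purified receptor, so selection may have enriched nanobodies that prefer the antagonist-bound conformation or even contact the drug. Those clones could fail on untreated cells and stain well with losartan present. But would I want to rescue them? The organoid cells will never see the drug, so a clone that needs it is useless for this sort. Its failure is the correct result, and the same goes for one that needs angiotensin.

Detergent leaves a similar legacy, because it exposes the receptor's cytoplasmic face to the yeast library. Binders to that face will be negative on intact cells, and again I want them gone. Permeabilising would only promote clones that can't sort live cells.

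Then there is the stain itself. BSA can bind small hydrophobic molecules, but there is no drug here to sequester, and PBS with BSA is what the final reagent must work in. The cold limits internalisation and matches ordinary sorting practice. An hour at 250 nM could miss a very weak or slow binder, yet something that struggles on overexpressing HEK293 cells has poor prospects at endogenous receptor levels.

The FLAG antibody could conceivably crowd a nanobody, but a tag on a flexible terminus makes that an unlikely general problem, and the gate usefully excludes cells with no surface receptor. Receptor-negative cells account for general stickiness. Fivefold is a practical cutoff for a shortlist, which makes no claim that rejected clones are incapable of binding AT1R in any state.

Require only the condition already drafted: live cells, 250 nM nanobody, one hour at 4 °C in drug-free PBS with BSA, gated on surface FLAG. Leave off clones below fivefold over receptor-negative cells, with no ligand-added retest. I'm confident this is the right filter for the intended sort.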